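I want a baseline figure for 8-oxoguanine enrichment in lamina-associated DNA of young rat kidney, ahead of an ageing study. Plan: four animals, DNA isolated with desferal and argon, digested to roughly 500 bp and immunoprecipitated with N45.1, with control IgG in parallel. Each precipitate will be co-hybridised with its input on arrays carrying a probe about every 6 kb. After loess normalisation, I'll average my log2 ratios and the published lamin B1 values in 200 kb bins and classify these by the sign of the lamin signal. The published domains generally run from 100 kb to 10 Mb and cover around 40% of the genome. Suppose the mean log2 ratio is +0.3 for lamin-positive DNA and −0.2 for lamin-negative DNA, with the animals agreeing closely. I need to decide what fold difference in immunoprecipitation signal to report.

Let's start with what the array senses: how much of each fragment the antibody recovers relative to input. The input accounts for copy number and much of the probe behaviour, while loess removes the overall level. If 8-oxoguanine had no preference for the lamina, we would expect both classes to have about the same mean.

Could the 200 kb bins manufacture a gap? We classify them using independent lamin data, so averaging an unrelated signal would still give equal means. Bins that straddle boundaries or contain the smallest domains mix the classes and shrink a real contrast. However, most lamina-associated DNA lies in domains spanning several bins, so that dilution should be modest, and each bin averages about 33 probes.

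What else could give the signal? Oxidation during extraction is limited by desferal and argon, and an even background would tend to flatten the difference. Nonspecific recovery would have to favour lamin-positive DNA by around 40% to explain it all, which we should see in the IgG control. Lamina-associated DNA is also generally AT-rich, so a greater supply of guanines is no explanation.

We can therefore subtract the means: 0.3 − (−0.2) = 0.5 log2 units, and 2 to the power 0.5 is 1.41. We should report about 1.4-fold higher input-normalised immunoprecipitation signal in lamin-positive than in lamin-negative DNA, as a ratio of geometric means at 200 kb resolution.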